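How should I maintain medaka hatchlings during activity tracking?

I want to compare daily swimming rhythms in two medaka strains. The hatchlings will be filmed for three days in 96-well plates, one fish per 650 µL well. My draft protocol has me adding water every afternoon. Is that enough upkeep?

Pilot sealing the plate with optical qPCR film. Fill wells to the rim, dry the rims, press the film around each well, and leave it on throughout. Exclude wells with bubbles, which can disrupt tracking.

Afternoon refills let salt build up and then drop sharply. Those swings may explain why zebrafish larvae reportedly behave less robustly in open plates, whereas they tolerate sealing despite the apparent oxygen risk. That tolerance is not established for medaka, so first compare health and final-day activity in sealed and refilled siblings.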